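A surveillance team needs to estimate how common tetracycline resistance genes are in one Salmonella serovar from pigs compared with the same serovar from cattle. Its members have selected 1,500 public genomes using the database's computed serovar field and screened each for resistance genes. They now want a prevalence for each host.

Both denominators need checking first. Stored serovars may not reproduce even with the same software, and a misfiled relative concentrated in one host could create a false difference in resistance.

Rerun the serotyper on every genome, count conflicts, and group them by alternative serovar. For each group, build a tree of the disputed antigen gene with references, and cluster core allele profiles and gene content. Do not let a core genome serovar label decide, because it can give that relative the original name. Exclude groups when rerun, tree and clustering all contradict the database, then calculate prevalence with and without unresolved groups.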